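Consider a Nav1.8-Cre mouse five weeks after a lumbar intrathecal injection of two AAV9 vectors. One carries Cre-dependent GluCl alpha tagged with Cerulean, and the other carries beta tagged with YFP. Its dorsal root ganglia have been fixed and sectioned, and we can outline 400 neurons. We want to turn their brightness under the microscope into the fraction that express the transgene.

Write each neuron's intensity as I = B + S, where B is background and S is specific signal, which is zero in non-expressing cells. A cutoff separates the populations only if S is large relative to the spread of B.

With antibodies, S follows protein abundance. Tagged channels can be scarce, so the populations overlap: raising the cutoff loses real positives, while lowering it admits negatives. The resulting error has not been quantified, though comparing methods on consecutive sections would estimate it.

We therefore need a signal independent of protein. Amplified in situ hybridisation with an eGFP probe supplies one from the mRNA of both tags.

Identically processed and imaged negative-control-probe sections give B alone, so set

T = mean(B) + 2 × SD(B).

For roughly normal background, about 2% of negative cells exceed T. The estimate is

f = (neurons with I > T) / 400.

Transcripts made without Cre also contribute to S, so calculate f in virus-injected Cre-negative mice to measure leak. Finally, because either tag generates signal, f cannot establish that a neuron has both subunits or functional channels.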